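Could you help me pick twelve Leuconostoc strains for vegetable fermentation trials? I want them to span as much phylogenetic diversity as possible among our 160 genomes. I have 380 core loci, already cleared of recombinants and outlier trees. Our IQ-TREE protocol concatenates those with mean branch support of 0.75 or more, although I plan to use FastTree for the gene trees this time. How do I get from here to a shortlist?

Most people would simply reuse 0.75, but FastTree reports much higher supports than IQ-TREE's SH-aLRT, so that filter might remove hardly anything. Run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` per locus instead. Average the internal supports, zeros included, divide by 100, and apply your cutoff. FastTree would need its own cutoff, calibrated against those decisions. Build the concatenated IQ-TREE phylogeny and choose the twelve strains spanning the greatest total branch length. Since filtering has no proven accuracy benefit, check the shortlist against a tree from all 380 loci.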